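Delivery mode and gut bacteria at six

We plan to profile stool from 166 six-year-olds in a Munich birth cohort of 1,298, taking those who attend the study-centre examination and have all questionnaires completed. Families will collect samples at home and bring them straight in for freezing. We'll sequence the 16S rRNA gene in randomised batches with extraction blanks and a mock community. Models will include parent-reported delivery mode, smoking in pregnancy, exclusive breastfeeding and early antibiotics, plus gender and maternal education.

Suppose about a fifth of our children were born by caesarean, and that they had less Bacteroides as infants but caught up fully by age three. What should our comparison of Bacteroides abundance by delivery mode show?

Let's imagine we find a caesarean deficit despite full catch-up, with clean blanks and an accurate mock community. Working backwards, we reach two steps those controls never see.

One is who takes part. Our 166 of 1,298 probably overrepresent educated, health-conscious families. To manufacture a difference, though, participation would have to favour high or low Bacteroides differently in the two delivery groups. Families don't know their children's abundance, and we adjust for education, smoking and breastfeeding, the obvious indirect routes. Any remaining bias is probably small, even if our sample is unrepresentative.

The other is the journey from home, during which stool composition can drift. That would need to differ substantially by delivery mode, which is implausible when everyone brings samples straight in.

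So we should see overlapping Bacteroides distributions and an adjusted delivery-mode effect near zero. With about 33 caesarean and 133 vaginal births, our 95% interval will extend roughly 0.4 standard deviations either side of the estimate and will most likely include zero. Stool at six won't reveal a deficit that closed by three, so we would report no detectable difference at six, which is fully compatible with a real difference in infancy.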